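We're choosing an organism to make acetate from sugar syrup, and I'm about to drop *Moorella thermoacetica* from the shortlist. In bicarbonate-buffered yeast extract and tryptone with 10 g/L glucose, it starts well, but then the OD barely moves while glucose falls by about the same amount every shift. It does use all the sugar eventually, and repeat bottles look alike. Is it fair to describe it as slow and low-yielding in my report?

First rerun it with and without added iron(II), using one preculture. Steady sugar use with little growth suggests a missing nutrient, and yeast extract and tryptone can leave acetogens short of metals. Repeatability and complete glucose use cannot exclude that.

Try 0, 20 and 50 µM, since this organism's requirement needs measuring, and follow glucose and OD frequently. If iron does nothing, try other trace nutrients individually, then examine pH and acetate inhibition. Rank the organism once consumption accelerates until the glucose is gone, or you may reject it for your medium's shortcomings.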